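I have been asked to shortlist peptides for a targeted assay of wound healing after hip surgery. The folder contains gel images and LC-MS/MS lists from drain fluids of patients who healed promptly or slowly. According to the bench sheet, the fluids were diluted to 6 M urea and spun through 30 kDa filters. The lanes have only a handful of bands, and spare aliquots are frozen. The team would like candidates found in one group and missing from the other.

These lists come from peptides that first got through a membrane and then happened to be sampled by the instrument. With urea alone, the first stage works poorly. If I simply subtract one list from the other, I may end up building an assay around extraction losses.

So I need to re-extract before ranking anything. I will take three 100 µL portions of one fluid and add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. One gets RapiGest to 0.05%, one gets trifluoroacetic acid to 0.1%, and one gets neither. After half an hour at room temperature, I will filter them identically and compare silver-stained gels and undigested LC-MS/MS runs.

If an additive fills out the pattern, I will redo both groups in whichever buffer gives more unique peptides. Protein counts could conceal the improvement. I also need replicate preparations and injections, because even duplicates may share only a little over half their identifications. For now, “missing” means only that a peptide was not detected after urea extraction.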